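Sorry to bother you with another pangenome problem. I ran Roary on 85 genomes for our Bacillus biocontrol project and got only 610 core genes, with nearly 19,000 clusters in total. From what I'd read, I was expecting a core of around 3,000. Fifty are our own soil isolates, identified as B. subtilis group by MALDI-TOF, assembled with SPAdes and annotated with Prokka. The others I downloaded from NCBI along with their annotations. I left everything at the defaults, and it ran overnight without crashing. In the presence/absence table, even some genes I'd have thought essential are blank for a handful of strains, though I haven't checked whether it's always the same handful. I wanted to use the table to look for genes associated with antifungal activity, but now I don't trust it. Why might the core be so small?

My best bet is that Roary's default 95% protein identity is too strict for your collection. The B. subtilis group includes species such as B. velezensis and B. licheniformis that MALDI-TOF separates poorly, and their orthologues get split, shrinking the core and inflating the total.

A few poor or misidentified genomes could also be responsible. Core means present in 99% of strains, so with 85, one absence excludes a gene. Mixing Prokka and NCBI annotations adds further false absences.

First, count which strains are missing the genes found in 80 to 84 genomes. If the same handful dominates, they are either poor assemblies or distant relatives, and CheckM, QUAST and FastANI will tell you which. Keep genomes above 95% completeness, below 5% contamination and under roughly 200 contigs, and assign species at about 95% ANI to type strains, including the downloads.

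Then reannotate everything with Prokka and rerun with -i 80 -cd 95 for mixed species, or use Panaroo within each species. I'd expect a core of roughly 2,000 to 3,000, higher within one species. If it stays small, try PIRATE, which clusters across several thresholds.

For antifungal associations, use Scoary or pyseer within your best-sampled species, or you'll mostly find species markers. Run antiSMASH too, because the large lipopeptide synthetase genes often fragment in drafts and look absent.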